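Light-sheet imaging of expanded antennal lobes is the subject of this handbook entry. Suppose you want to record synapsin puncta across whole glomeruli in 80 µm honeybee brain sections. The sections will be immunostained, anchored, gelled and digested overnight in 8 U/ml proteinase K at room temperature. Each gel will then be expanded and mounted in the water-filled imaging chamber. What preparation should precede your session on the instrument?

1. Stain before gelling as usual, because later labelling alone may not suffice.
2. After digestion, repeat primary and secondary under the original conditions, then expand. Once-stained gels are generally dimmer than unexpanded sections whatever the microscope, and a second round seems to help, though this has not been rigorously tested.
3. Verify the gain on one brain against a once-stained gel, matching illumination, exposure and depth and allowing for each gel's expansion. A gel given only secondary, twice, should remain dark.
4. Restain the remaining gels only if the puncta specifically brighten.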